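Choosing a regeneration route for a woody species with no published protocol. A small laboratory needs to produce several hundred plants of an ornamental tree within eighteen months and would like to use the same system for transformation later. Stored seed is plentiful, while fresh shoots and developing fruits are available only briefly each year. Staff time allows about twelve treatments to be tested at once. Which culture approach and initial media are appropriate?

I'd use shoot multiplication from aseptic seedlings, which gives year-round material and the best chance of meeting the deadline. Seedlings vary, so a named cultivar would need nodal cuttings instead.

Spend six treatments on seedling nodes, comparing MS and Woody Plant Medium with 0.5, 1 and 2 mg/L BA. Use the other six for adventitious shoots, the route to transformation, testing cotyledons and hypocotyls on Woody Plant Medium with 0.02, 0.1 and 0.5 mg/L thidiazuron. Move buds to low BA to elongate, then root on half-strength medium with 0.5 to 1 mg/L IBA.

When fruit is available, try immature embryos on 1 to 2 mg/L 2,4-D as an embryogenic fallback. Test rooting by month six and reserve three months for acclimatization.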